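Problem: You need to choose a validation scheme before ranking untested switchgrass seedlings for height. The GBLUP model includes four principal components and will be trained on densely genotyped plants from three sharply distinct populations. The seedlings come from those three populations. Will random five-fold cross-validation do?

Solution: Yes. Random folds conceal damage from fixed structure terms when switchgrass candidates belong to a strongly differentiated population that training lacks. That situation calls for an intercept-only default and, since labs report differing results, a check with entire populations withheld.

Your seedlings' populations are all in training, so random folds match the intended use, and models with and without the components nearly tie. Keep your model, assign plants to five folds at random, and correlate held-out predictions with height within each population. Then refit on all records and rank the seedlings.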